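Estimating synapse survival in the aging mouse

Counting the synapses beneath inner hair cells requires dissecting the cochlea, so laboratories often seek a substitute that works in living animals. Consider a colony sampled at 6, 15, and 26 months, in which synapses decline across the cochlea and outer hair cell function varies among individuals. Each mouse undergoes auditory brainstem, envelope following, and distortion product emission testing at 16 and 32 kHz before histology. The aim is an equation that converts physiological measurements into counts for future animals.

The key choice is the stimulus level for the brainstem response. Measure wave 1 amplitude at 60 dB SPL, increasing the number of averages if impaired ears give indistinct peaks. Convention favors 80 dB SPL because intense tones depend less on cochlear amplification. Nevertheless, the moderate level typically lowers prediction error by about a fifth, bringing it level with the best envelope following response. Slopes of amplitude against level bring no further gain.

Using counts from the cochlear place of each test tone, fit:

synapses = b0 + b1 × amplitude + b2 × emission threshold

The last term can be omitted for wave 1 but should be retained for envelope responses. Assess the equation by repeated ten-fold cross-validation with animals kept intact, and require it to surpass both an intercept alone and emissions alone. Examine residuals by threshold and frequency.

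The recommended level has limited support, so record 70 and 80 as well when possible and select among them within training folds. The resulting equation should not be applied soon after noise exposure, because it will overestimate survival inside a focal lesion.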